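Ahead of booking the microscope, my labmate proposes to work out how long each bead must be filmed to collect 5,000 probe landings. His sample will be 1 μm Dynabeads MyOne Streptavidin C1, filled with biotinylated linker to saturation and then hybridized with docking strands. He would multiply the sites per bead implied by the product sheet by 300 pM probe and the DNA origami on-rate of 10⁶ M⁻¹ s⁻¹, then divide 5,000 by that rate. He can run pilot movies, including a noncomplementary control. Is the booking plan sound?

His recordings would be far too short. On C1 beads prepared this way, counting by transient probe binding (DNA-PAINT) gives roughly a thousand times fewer sites than nominal capacity, so a calculated minute becomes most of a day.

He should base the booking on a pilot. He can film whole beads and the control for 30 minutes at 100 ms per frame, using inclined illumination and an astigmatic lens. After isolating each bead's localizations, he should merge those at the same spot in consecutive frames and subtract control background to get E events.

A first estimate is N ≈ E/(k_on × c × t), which is E/0.54 for his concentration c and the pilot duration t. He should then simulate binding with the origami on-rate and his probe's off-rate, adjusting N until it reproduces E.

Slower binding or missed events would lower this count, so it represents origami-equivalent accessible sites and must stay paired with that on-rate. He should book about 5,000/(k_on × c × N) seconds per field, using the fitted N.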